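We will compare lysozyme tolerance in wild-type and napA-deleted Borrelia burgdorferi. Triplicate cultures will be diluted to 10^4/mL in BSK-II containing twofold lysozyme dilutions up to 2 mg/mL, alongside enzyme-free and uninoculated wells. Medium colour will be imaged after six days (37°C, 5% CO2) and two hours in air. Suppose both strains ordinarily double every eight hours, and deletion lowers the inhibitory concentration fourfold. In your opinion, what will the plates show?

Your readout depends on growing cells making enough acid to turn the phenol red. Six days allows 18 doublings, and going from 10^4 to roughly 10^8 cells/mL takes about 13. Uninhibited cultures should therefore reach high density between days four and five, leaving time for the colour to develop. Wells in which growth is substantially slowed may stay red, so the endpoint represents inhibition and does not establish killing.

The incubator gas also acidifies bicarbonate medium, and standing in air reverses this, which could conceivably erase the signal. However, the lactic acid made by the cells stays in the well. Losing CO2 makes uninoculated wells pinker, while fully grown wells, having consumed much of their buffer, remain distinctly more yellow. Two hours should preserve the contrast and is too short for meaningful extra growth.

Lysozyme could also do more than digest peptidoglycan. Its preparations can carry acidic salts, but 2 mg/mL is only about 0.14 mM protein, and even roughly a millimolar of accompanying acid would face tens of millimolar HEPES and bicarbonate. That should not mimic growth. As a cationic protein, it can also associate with the abundant albumin, which, together with the outer membrane barrier, may raise the dose needed. Both strains share that medium, so this mainly affects where the endpoints fall in your series.

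I expect orange to yellow wells without enzyme and at low doses, and pink to red wells at inhibitory doses and in the uninoculated controls, perhaps with an intermediate well at the boundary. The mutant's boundary should lie two twofold dilutions below the wild type's. For example, if the wild type stays red from 1 mg/mL upward, the mutant will do so from 0.25 mg/mL. You will see the full shift provided the wild type is inhibited at or below 2 mg/mL.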